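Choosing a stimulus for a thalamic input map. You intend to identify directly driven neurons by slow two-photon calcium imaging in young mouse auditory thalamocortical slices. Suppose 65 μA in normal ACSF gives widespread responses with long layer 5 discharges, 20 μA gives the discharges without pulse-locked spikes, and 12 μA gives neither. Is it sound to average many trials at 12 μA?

No. Network bursts (UP states) start here below detectable direct spiking, so 12 μA risks missing your targets however long you average. Return to about 65 μA, confirm bursts on consecutive trials, and add 40 μM APV to suppress them. If they break through, find a current that is blocked in APV but still reliably evokes them without it. Image when the bursts are absent and the early field potential persists. That potential confirms synaptic input, but some direct responders may have stopped spiking, so label the map a possibly biased subset.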